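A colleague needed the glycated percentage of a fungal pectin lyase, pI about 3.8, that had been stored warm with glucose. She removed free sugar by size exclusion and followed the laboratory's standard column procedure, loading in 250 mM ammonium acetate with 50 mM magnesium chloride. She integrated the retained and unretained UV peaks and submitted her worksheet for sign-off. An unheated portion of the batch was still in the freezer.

I would repeat this before signing. On a boronate column, both salts can promote retention of unglycated acidic protein, exaggerating glycation. Drop the magnesium and try 100 mM ammonium acetate at pH 8.6, which can still retain most glycated enzyme. Run the unheated portion beside the stored one, reducing salt until its binding is as small as consistent replicates permit. Use about 400 mM sorbitol for complete elution. Experience with these conditions is limited to one enzyme, so verify the contents of both peaks by mass spectrometry.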